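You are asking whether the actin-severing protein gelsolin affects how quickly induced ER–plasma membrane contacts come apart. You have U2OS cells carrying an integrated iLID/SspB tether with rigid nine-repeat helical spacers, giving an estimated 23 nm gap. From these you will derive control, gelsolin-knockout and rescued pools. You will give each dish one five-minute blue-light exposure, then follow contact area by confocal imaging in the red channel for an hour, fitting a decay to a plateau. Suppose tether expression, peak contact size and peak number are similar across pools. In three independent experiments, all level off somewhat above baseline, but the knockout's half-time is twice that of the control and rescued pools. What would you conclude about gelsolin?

Once the blue light goes off, iLID should return to its dark state and release SspB within a few minutes at most. Contact area then reflects both that release and the time the membranes take to separate. Gelsolin has no obvious way to change the photochemistry, but it could plausibly affect separation by remodelling the cortical actin around each contact.

A knockout might look slow because it began with more tether or larger contacts, but expression, peak size and peak number are similar. Red-channel excitation should not appreciably reactivate iLID. Bleaching can distort a decay, but with the same fluorophore and imaging schedule it shouldn't single out one pool. An off-target edit or a quirk of deriving the pools is also unlikely, because restoring gelsolin restores the half-time.

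The spacer sets an artificial gap, and confocal imaging cannot resolve 23 nm, so you are following the loss of contact patches without measuring membrane separation directly. That limits how far you can generalise to native junctions. It doesn't undermine the comparison, since all three pools carry the same tether.

The raised plateau could mean that some contacts persist, perhaps held by endogenous tethers. It would mislead you if you forced the curves back to baseline, because a larger remainder could masquerade as slower decay. You are fitting the plateau, though, and every pool levels off within the hour, so the half-times should fairly describe the portion that does come apart.

I would conclude that gelsolin promotes the disassembly of these induced contacts, with the reversible portion taking about twice as long to disappear in its absence. With three independent experiments and a rescue, I'm fairly confident of that and would report it without another control. Give the fitted plateaus alongside the half-times, and present actin severing as the likely explanation, since this experiment doesn't establish which activity of gelsolin is responsible.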